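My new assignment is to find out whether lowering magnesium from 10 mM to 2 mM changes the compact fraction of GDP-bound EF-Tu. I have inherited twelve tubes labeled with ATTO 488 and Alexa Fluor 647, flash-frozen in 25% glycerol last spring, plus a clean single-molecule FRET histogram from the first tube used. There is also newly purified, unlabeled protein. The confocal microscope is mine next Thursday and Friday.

That clean histogram only vouches for one tube. Freezing and thawing labeled EF-Tu can unpredictably create molecules at E = 0.9–1, even with glycerol, and I could mistake them for compaction caused by magnesium.

So I will label the new protein on Wednesday, keep it dark on ice, and run both conditions from it. The inherited tubes become backups. Any that I thaw must be measured with GDP against my never-frozen reference in the same buffer. If its fraction above 0.9 is higher by more than fresh replicates differ, I will label again.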